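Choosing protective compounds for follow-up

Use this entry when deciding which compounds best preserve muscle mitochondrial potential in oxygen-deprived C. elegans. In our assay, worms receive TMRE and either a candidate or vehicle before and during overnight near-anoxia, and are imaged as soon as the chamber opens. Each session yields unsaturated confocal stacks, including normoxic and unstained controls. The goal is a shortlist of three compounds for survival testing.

1. Exclude bright puncta before ranking anything. Outline all muscle mitochondria, including dim ones, and remove compact spots that outshine their surroundings, plus a border of one resolution width. TMRE stains hypoxia-induced protein aggregates, so ranking by overall brightness could reward a compound that increases aggregation and reject one that prevents it.
2. Use one set of size, roundness and contrast limits, calibrated on blinded annotations, so that all treatments are judged alike. Normoxic worms should lose little area.
3. Score each worm by its median retained intensity in focused slices, after subtracting unstained background. Medians tolerate missed spots, whereas projections emphasize them. Divide by that day's normoxic value to allow for staining variation.
4. Log puncta per field and excluded fraction separately, since their staining may not reflect potential.
5. Validate with an aggregate reporter and FCCP, because polarized fragments can resemble aggregates and the retained signal must depend on potential.
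6. Shortlist the compounds that most exceed hypoxic vehicle across detection settings. The correction's size is unknown, so record the uncorrected ranking too.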